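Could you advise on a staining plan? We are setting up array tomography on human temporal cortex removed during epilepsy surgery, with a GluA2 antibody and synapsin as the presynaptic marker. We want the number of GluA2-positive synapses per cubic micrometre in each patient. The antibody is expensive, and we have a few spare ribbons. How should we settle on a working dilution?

Stain spare ribbons at your starting dilution, fivefold and 25-fold weaker, and without GluA2 antibody, holding synapsin and settings constant. Measure synapses per volume and the fraction of GluA2 puncta beside synapsin. Shift synapsin a few micrometres to estimate chance overlap.

Fraction alone could mislead you. In mouse cortex, some validated glutamate receptor antibodies hold their fraction over roughly 100-fold dilution while detections fall two- to eightfold. Human tissue needs its own check.

If your fraction stays within about 15 percentage points, well above chance, and the omission control is nearly empty, adopt the weakest dilution that preserves density.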